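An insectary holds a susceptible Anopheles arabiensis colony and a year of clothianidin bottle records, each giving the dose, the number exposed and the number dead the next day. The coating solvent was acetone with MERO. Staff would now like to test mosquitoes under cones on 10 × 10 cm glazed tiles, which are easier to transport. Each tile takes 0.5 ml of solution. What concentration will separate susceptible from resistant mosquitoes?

Begin with what coating leaves behind. A volume V in ml, at concentration C in mg/ml, dried over area A in m², deposits D = CV/A. Here D = C × 0.5/0.01 = 50C mg/m².

Deaths, however, depend on how much reaches the insect. Write that amount as proportional to fD, where f represents delivery. Equal mortality then requires:

D(tile) = D(bottle) × f(bottle)/f(tile).

Matching by area assumes the ratio is one, which is roughly right for insecticides in plain acetone. For those needing MERO, it can be about 10–200, for reasons still unresolved. A copied dose therefore makes susceptible mosquitoes appear resistant. With clothianidin, the ratio also depends strongly on MERO, because extra adjuvant helps much more on tiles. The procedure follows from this.

First, stabilize f by choosing the adjuvant level. Begin at 2000 ppm MERO in acetone, verify that the colony tolerates this alone, and use it for every dilution. Fix the volume and timings too, allowing one hour of drying, 30 minutes of contact and 24 hours before scoring.

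Second, because f remains unknown, search widely. Dilute fivefold from 10 mg/ml to make eight doses spanning 500 to about 0.006 mg/m², and expose the susceptible colony. Half may die somewhere near 1 mg/m², although that guide rests on thin evidence from another species.

Third, because delivery is erratic, add doses where mortality climbs and confirm a plateau near 100% on separately coated batches.

Fourth, fit the curve and estimate the LC99.9, the dose killing 99.9%. The provisional discriminating dose is twice that, giving C = 2 × LC99.9/50.

Finally, survival can reflect either low f or resistance, so accompany field tests with susceptible controls and standard bottles. Surviving controls implicate the assay, and topical application checks this by bypassing the surface. No tile dose is validated, so formal reports still need standard assays.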